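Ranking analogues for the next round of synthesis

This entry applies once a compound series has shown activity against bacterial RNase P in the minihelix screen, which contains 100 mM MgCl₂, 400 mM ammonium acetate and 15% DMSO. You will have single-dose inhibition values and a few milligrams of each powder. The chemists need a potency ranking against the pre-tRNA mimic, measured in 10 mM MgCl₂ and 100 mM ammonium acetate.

Reusing the screening solvent is customary, but it may leave too little activity to rank anything. DMSO tolerance can fall from roughly 30% to 2% with this change of substrate and buffer.

1. Measure initial rates in the ranking assay at 0, 0.5, 1, 2, 5, 10 and 15% DMSO, because few systems have been characterized.
2. If dosing requires an inhibitory level, dissolve the powders in PEG 200, since 10% final can support cleavage. Verify solubility and PEG tolerance.
3. Rank from plates that include solvent-free wells, because vehicle normalization conceals solvent inhibition.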